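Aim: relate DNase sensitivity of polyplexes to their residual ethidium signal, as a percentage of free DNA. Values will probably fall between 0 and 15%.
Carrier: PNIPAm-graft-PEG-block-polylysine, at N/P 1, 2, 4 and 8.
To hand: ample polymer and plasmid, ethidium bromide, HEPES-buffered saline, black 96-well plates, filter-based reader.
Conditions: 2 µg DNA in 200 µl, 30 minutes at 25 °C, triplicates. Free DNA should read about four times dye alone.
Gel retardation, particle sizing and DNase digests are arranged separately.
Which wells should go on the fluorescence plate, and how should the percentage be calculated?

If dye alone reads one unit and free DNA four, the whole scale spans three units, and residuals of 0 to 15% occupy just 0.45 units above background. Most of the light from a polyplex well will therefore be background, so the choice of blank matters a great deal.

The usual calculation subtracts dye in buffer from everything, which assumes that unbound ethidium is equally bright in every well. But these wells also contain polymer, varying eightfold in amount, with much of it probably uncomplexed at high N/P. Polylysine should repel the cationic dye, yet this carrier also has PNIPAm and PEG segments. Ethidium brightens when shielded from water, so even weak association with them could raise its signal. At 25 °C PNIPAm should be below its transition, making bulk clouding unlikely, but that does not exclude dye association or fluorescent impurities passing the filters.

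I cannot say that the polymer will shift the background. If it did so by only 15%, however, the error would be five percentage points, a third of the expected range. It would also track N/P and could create or obscure a relationship with DNase sensitivity. Triplicates would not average it away, and the gels and sizing would not reveal it. With ample polymer, matched blanks cost only twelve more wells.

I would plate, in triplicate, dye alone, free DNA with dye, polyplexes with dye at each of the four ratios, and polymer with dye but no DNA at each of the four corresponding concentrations. That makes thirty wells, all with the same buffer, volume, ethidium concentration and incubation. Free polymer is an imperfect stand-in for complexed polymer, so slightly negative corrected values are possible.

For each ratio, subtract the mean of its own polymer-plus-dye blank from the polyplex mean, divide by the difference between free DNA and dye alone, and multiply by 100.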